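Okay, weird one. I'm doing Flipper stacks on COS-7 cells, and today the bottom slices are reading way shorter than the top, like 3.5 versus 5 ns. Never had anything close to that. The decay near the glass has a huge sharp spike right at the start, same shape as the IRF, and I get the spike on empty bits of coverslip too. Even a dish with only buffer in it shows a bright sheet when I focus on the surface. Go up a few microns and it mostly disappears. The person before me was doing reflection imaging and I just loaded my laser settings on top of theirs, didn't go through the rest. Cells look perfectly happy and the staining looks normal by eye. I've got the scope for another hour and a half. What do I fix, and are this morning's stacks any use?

Reflected laser light is almost certainly reaching your detector through leftover reflection settings. An IRF-shaped spike on bare glass is the signature, and it drags down the fitted lifetime near the coverslip.

Save the current settings for reference, then load a known good Flipper configuration. Otherwise, set detection to about 575 to 625 nm, swap any reflection beamsplitter for the proper dichroic (or turn off AOBS reflection mode), and restore the emission or notch filter. Check that no extra laser lines are on. Test on the buffer dish at low power, where the sheet and spike should essentially vanish, then on a cell. That should take ten minutes. If the spike persists, add a long-pass filter or ask the facility manager to check the light path. Once it's gone, don't chase a remaining gap of roughly 0.25 ns, since membrane adhered to glass normally reads a little shorter than the free membrane on top.

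Spend the remaining time retaking your most important stacks, with a freshly stained dish if possible.

This morning's upper slices may be usable if their decays have no spike and they match corrected recordings, though a different emission band can shift values. Don't trust the bottom slices or the top-to-bottom difference as fitted. You can try adding a scatter component, or tail fitting after the spike with the same window throughout. Validate that against a cell recorded with both configurations, and treat rescued values as provisional.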